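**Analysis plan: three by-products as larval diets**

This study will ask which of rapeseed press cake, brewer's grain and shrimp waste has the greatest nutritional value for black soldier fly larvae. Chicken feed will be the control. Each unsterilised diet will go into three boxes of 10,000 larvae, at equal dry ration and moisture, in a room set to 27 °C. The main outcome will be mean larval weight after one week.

Growth will be interpreted only after temperature histories have been compared. Press cake and grain heat early, chicken feed warms later, and shrimp waste barely warms. Core differences can exceed 20 °C near day three, and those among the warming feeds can disappear by harvest.

From day zero, we will record core, edge and room temperatures daily, weigh a sample from each box, and note where larvae congregate. Temperature and weight will be plotted on a shared time axis.

For each day, differences between diet mean temperatures will be set against the spread among replicates. If they stay within that spread, final weights will be compared conventionally, with the box as the unit.

Small larvae in hot grain will not be taken as proof of heat injury, as fibre may both insulate and resist digestion. Poor growth on shrimp waste that stays cool will not be blamed on overheating.

For any diets whose curves diverge, we will present weights as the combined effect of the feed and the conditions it generates, and omit their nutritional ranking.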